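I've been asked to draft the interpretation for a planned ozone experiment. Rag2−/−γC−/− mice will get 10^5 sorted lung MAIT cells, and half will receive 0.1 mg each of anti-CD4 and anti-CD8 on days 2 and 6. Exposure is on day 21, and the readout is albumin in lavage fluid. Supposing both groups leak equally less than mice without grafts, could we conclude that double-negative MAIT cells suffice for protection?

That inference defines a group by what we aimed at, weeks before the measurement, with expansion in between. But cells can carry a depletion marker and still be well represented once a population has grown. I need to know what this particular treatment leaves behind.

In these hosts it leaves a mixed MAIT graft. Both groups would probably contain all three subsets, so equal protection would be unsurprising, and I'd be calling CD4+ and CD8+ MAIT cells dispensable without having removed them.

What the early course does remove is conventional T cells. Eventual MAIT frequency and the subset split barely move, and I can't say why, since regrowth, resistance and altered coreceptor expression are all untested. I'll therefore write that this outcome would support protection independent of contaminating T cells, provided that antibody alone doesn't reduce leakage.

I'll request that antibody-only group, plus lung counts of all three subsets on day 21, excluding masking if either stain is missing. For the sufficiency claim, we'd need to sort double-negative cells before transfer and confirm their phenotype at the end.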